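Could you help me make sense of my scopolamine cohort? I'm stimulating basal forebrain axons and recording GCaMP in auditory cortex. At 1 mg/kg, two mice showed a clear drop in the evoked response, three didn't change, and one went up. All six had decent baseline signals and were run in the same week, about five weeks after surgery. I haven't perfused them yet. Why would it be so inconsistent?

My best guess is that scopolamine is shifting cortical state as well as blocking your response. I'd check these in order:

1. At 1 mg/kg, it alters movement and ongoing activity, which can push ΔF/F either way. Compare raw prestimulus fluorescence and reanalyze using only stationary trials.
2. The spread may be ordinary session variability. See whether baseline or saline days differ just as much.
3. Injections can miss, if given intraperitoneally. Repeat the nonresponders with fresh drug, using pupil dilation to confirm exposure.
4. Targeting may recruit different mixes of muscarinic, nicotinic and GABAergic transmission, especially without a cholinergic driver.

Hold off perfusing and repeat saline and drug, counterbalanced, a few days apart. If each mouse keeps its pattern, look to histology. If they reshuffle, try local cortical scopolamine.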